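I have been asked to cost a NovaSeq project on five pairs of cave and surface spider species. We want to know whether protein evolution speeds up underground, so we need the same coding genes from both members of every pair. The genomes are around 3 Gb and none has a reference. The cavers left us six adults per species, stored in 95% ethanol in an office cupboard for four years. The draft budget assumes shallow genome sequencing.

Shallow genomes would mostly buy noncoding DNA and broken genes. I should try RNA first, since strong ethanol can preserve enough for years at room temperature. I'll keep vouchers, blot whole spiders dry, grind them over liquid nitrogen, and extract each with 900 µl TRIzol and 8 µl glycogen. The best extracts get low-input cDNA amplification, paired-end sequencing and Trinity assembly. I can provisionally budget for thousands of shared single-copy genes and BUSCO recovery approaching 90%. Failure rates are unknown, so I'll pilot a few, including the oldest.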